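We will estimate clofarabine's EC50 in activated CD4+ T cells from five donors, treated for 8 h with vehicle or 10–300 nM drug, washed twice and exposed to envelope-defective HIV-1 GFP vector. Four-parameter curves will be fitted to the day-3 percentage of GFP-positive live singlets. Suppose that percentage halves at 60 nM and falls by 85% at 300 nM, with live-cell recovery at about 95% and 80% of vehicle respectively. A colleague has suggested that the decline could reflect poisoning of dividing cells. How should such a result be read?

Our colleague has a fair mechanism, since clofarabine inhibits ribonucleotide reductase and DNA synthesis and can kill dividing lymphocytes. So let's put the numbers side by side. At 60 nM we lose half the GFP-positive fraction but only 5% of the live cells. At 300 nM we lose 85% against 20%. Because we score a percentage among live cells, indiscriminate killing would not lower it at all.

Could the drug selectively remove the cells most easily transduced? To explain the halving, that small loss would have to fall almost entirely on cells destined to turn green, even though we treated before adding vector. In an activated culture with many cycling cells, that is a stretch. Substantial lasting arrest should also leave far fewer cells than vehicle by day 3, and we see nearly the same recovery. Toxicity may contribute at 300 nM, but it is a poor explanation at 60 nM.

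Now let's go through the handling. Vehicle, spins and washes are shared between arms. The washes remove free drug but leave phosphorylated clofarabine inside the cells, where it can lower dNTP supply and impede reverse transcription. That retention is part of the activity we are measuring, although it means our concentration describes the loading pulse. The vector, pseudotyped to allow entry, gives a single round of infection, so we have no viral spread to amplify small differences in cell health.

We should read this as real inhibition of single-round HIV-1 transduction, with an EC50 of about 60 nM for an eight-hour pretreatment and modest cell loss or slowed growth at the top dose. The concentration that halves recovery lies above 300 nM, giving a selectivity margin greater than fivefold under these conditions. We would report recovery beside the infection curve, and quote the concentration giving 50% of vehicle if the fitted lower plateau is poorly defined.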